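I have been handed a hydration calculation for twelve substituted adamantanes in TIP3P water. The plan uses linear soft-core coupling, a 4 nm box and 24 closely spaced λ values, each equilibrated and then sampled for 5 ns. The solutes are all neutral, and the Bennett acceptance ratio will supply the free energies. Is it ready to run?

Net-charge artefacts in a periodic box don't arise with neutral solutes. I pause longer over the bulky cage, since any sudden rearrangement can fall behind a control that keeps moving. In picosecond insertions, water stays inside the solute too long and its late exit dissipates work. For those I would supplement the soft cores with enveloping distribution sampling, with negative s scaled to the energy gap's range and an offset running between its end-state means, to empty the cavity sooner.

Here, however, λ stands still in every simulation. The water settles before sampling begins, so it has no schedule to fall behind. In equilibrium hydration calculations, that extra machinery brings no significant benefit. I will submit the 24 windows as written.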